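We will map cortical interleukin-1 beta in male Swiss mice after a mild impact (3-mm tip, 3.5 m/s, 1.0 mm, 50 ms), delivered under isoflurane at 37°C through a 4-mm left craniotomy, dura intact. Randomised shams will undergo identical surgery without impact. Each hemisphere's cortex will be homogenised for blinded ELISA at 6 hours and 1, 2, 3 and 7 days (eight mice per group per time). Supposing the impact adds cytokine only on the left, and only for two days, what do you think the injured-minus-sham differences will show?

The obvious reading is that the differences will follow the cytokine added by the impact. In the left cortex, injured mice should exceed shams at 6 hours, 1 day and 2 days, and the difference should fall to about zero at 3 and 7 days. In the right cortex, it should stay near zero throughout.

What could undo this is that the sham is not an untouched animal. Drilling and removing bone can inflame the underlying cortex even with the dura intact, and isoflurane may also shift cytokine levels. Sham interleukin-1 beta could therefore be raised, particularly on the left during the first days, just where the impact is expected to act. To distort the comparison, however, that rise would have to differ between the groups, or be so large that tissue or assay had no room to register more. The mice are randomised and receive the same anaesthesia, warming and craniotomy, with shams collected at every time point, so the surgical contribution appears on both sides of each subtraction. If surgery contributed 10 arbitrary units and the impact another 15, the groups would read 25 and 10, and the difference would still be 15. A tissue ceiling is excluded by the supposition that the impact adds cytokine, and cortical extracts after a mild injury are unlikely to exceed the ELISA's range.

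The obvious reading holds. Expect a positive left-sided difference through day 2, none at days 3 and 7, and none on the right at any time. With eight mice per group, the null differences will scatter around zero, and the clarity of each early difference will depend on its size relative to variation between animals. Any rise and fall in the shams themselves reflects the surgery, and the design already subtracts it.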